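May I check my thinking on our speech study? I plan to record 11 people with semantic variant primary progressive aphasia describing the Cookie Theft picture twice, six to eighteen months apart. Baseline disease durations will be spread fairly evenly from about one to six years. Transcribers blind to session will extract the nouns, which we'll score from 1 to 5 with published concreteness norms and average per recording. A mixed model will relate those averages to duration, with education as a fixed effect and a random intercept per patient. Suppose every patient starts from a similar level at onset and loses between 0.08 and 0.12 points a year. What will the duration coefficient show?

Let's put the two sources of information side by side. Within a patient, six to eighteen months gives a fall of about 0.05 to 0.18 points. Across patients, five years of duration gives about 0.5. The model uses both, and because onset levels are similar, both reflect the same slope.

Could we run out of scale? Picture-description nouns start at roughly 4.5, and even 7.5 years at the fastest rate removes only 0.9, far from the floor.

Could one patient create the trend? Durations are evenly spread, and everyone declines at nearly the same rate. Someone at either end would need to sit roughly 1.5 points off the line to create or erase this slope, whereas the rate differences allow only about 0.15.

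Could sparse nouns obscure it? With roughly 15 to 30 per recording, we might have 0.15 points of noise. That rivals one patient's change between visits, but across the full duration range it gives a slope standard error of roughly 0.02 to 0.03.

We should therefore see a negative coefficient near −0.10 points per year, probably distinguishable from zero. It will reflect a real, shared decline, with most of its precision coming from comparisons between patients.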